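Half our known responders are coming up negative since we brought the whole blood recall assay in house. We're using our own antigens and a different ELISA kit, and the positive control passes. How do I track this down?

I'd suspect your antigens first, then the ELISA's sensitivity. A mitogen control is strong enough to pass despite problems with either.

The quickest way to separate them is a crossover. Take fresh blood from three lost responders and two who still respond, stimulate with the original antigens and yours, and read every supernatant on both kits, including unstimulated wells. If you have stored positive supernatants from the old lab, run those on your kit first.

If the loss follows the antigen, compare sequence coverage, format and dose. Missing epitopes, or swapping protein for short peptides, can lose particular donors. Titrate fresh aliquots around 1 to 2 µg/mL per peptide or 1 to 10 µg/mL protein, keeping DMSO at or below about 0.2%. If you culture for about a week, peptides can give little signal, probably because they degrade in blood. This may not hold in every lab, so test both formats overnight and at your usual harvest. If peptides work only overnight, use low-endotoxin recombinant protein for the long assay.

If it follows the kit, check sample dilution and spike recovery in your matrix. Kits are calibrated differently, so the old cutoff may not transfer, especially if the donors you've lost were the weakest. Reset it using known positives and negatives, or choose a more sensitive kit.

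If even the original combination fails, look at handling. Use heparinised blood, kept at room temperature and stimulated within a few hours, and match the old dilution and incubation time. Should that not fix it, send split samples to the original lab to confirm those donors still respond.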